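An Arabidopsis anther develops inside a tightly closed bud. Plants lacking the hormone jasmonate are male-sterile, and you might expect a spray of its active form to cure them. Yet the spray can fail to restore fertility, possibly because this polar molecule never gets into the bud.

Now picture a short, infected tube under a mouse's skin. Host tissue blocks its interior, and an antibiotic that works on tubes split lengthwise can fail there, probably for lack of access. In each case, a sound reagent gives a negative result when its target is enclosed.

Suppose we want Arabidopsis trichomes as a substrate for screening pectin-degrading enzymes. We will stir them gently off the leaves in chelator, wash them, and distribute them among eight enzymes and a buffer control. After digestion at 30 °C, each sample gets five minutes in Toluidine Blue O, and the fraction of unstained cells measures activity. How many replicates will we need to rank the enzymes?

Before counting replicates, notice that we are treating no response as proof of removal, in material that starts out intact. A target that hasn't been reached is just as silent as one that has gone, and replication only repeats that error.

Our bud, or blocked tube, is probably the trichome's own undamaged wall. Most buffer controls will be faint at five minutes, as though already digested. An enzyme that loosened the wall might even increase staining, and we would discard it.

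We could open things up, as with the tube, since vortexed trichomes stain in five minutes, but that risks damaging our substrate. Fortunately, stirred trichomes are known to stain given about an hour. Use 0.01% dye for at least that long in the dark. Follow control and digested aliquots at 5, 30, 60 and 120 minutes, fix a time when neither is gaining positives, and estimate replicate numbers from the scatter at that time. Credit an enzyme with removing pectin only when prolonged staining and Ruthenium Red are both weak, and a chemical assay agrees.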